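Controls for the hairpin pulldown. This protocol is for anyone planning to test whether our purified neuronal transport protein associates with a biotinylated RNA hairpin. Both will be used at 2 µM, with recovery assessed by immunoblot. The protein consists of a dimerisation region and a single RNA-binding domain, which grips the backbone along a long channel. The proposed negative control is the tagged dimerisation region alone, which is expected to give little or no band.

A long channel missing one backbone contact can still give a nearly normal band. That outcome varies by laboratory, so point mutants need checking in our own assay.

1. Confirm on the plasmid map that the whole RNA-binding domain is absent. With the entire surface gone, the concern about point mutants does not apply.
2. Run both proteins with inputs and RNA-free beads as usual, to account for loading and sticking.
3. Expect little or no band from the truncation, and use it as the negative control.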